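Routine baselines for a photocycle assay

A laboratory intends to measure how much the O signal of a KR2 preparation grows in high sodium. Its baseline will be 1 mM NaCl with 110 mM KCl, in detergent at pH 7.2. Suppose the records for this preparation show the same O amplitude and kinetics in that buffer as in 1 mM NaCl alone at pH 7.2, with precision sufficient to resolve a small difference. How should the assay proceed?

A potassium baseline can mislead when its inertness is merely assumed. With detergent-purified KR2 at pH 7.2 and 1 mM sodium, adding 110 mM KCl can turn a barely visible O signal into a small one, which might then be mistaken for a response to residual sodium. The outcome is not the same in every laboratory, and that is why each preparation should be checked with and without KCl at matched sodium and pH.

The records in this example already supply that check, and they are sensitive enough to have revealed a small effect. KCl is therefore a valid baseline for this readout in this preparation. The assay also makes no claim about which ion is pumped, a question that would need transport measurements.

Prepare the baseline sample and a sample in which NaCl replaces the KCl. Keep pH, temperature, protein concentration and flash energy equal, and average repeated traces from each. Subtract the baseline O amplitude from the high-sodium amplitude, and report the increase as sodium-dependent, exactly as planned.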